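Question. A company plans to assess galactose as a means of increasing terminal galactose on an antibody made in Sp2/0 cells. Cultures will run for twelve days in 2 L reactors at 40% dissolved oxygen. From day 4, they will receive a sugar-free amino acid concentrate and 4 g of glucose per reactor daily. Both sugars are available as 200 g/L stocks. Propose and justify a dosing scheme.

Model answer. The candidate is a nutrient, and the process already delivers a close analogue in bulk. Wherever that is so, the proportion between the two may count for more than the concentration of either, since similar molecules can share routes into the cell.

Glucose is the bulk analogue here. Occasional small galactose additions would be dwarfed by it, which could bias the assessment toward no effect and lead the company to discard a cheap means of adjusting its product.

In CHO fed-batch, precursors that disappoint as boluses sometimes perform well when fed instead of much of the glucose. Reports conflict, and a higher dose or different timing might be responsible. Whether Sp2/0 behaves similarly must be established by experiment.

The scheme should therefore divide the daily 4 g between the sugars. For a mass fraction f, add 20f mL of galactose stock and 20(1 − f) mL of glucose stock at every feed, with f set to 0, 0.10, 0.21, 0.42 and 0.83. Residual glucose, viability and osmolality are monitored, and f is reduced if glucose is depleted.

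Two further arms provide the check. A single 5 mM bolus tests whether conventional dosing would miss an effect. A daily 8.4 mL of galactose stock with the full 20 mL of glucose, compared with f = 0.42, tests whether removing glucose contributes. Galactose should be judged on the whole series, and never on the bolus arm alone.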